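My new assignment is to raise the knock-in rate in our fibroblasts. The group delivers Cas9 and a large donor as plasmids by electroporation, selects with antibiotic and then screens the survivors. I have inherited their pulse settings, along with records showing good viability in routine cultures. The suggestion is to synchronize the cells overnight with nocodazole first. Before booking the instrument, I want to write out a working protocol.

Those viability records all describe unsynchronized cells, so I cannot rely on them here. After a night in nocodazole, fibroblasts can be killed in bulk by a pulse they ordinarily tolerate. I have to turn the voltage down, for example from 300 V to 250 V in a 4 mm cuvette, which can be the difference between losing most cells and keeping most.

First, I will time 0.7 µg/ml nocodazole to last 15 hours, without letting it drift toward 18. Each cuvette will hold about two million cells and 20 µg plasmid in 250 µl Opti-MEM. The DNA should be ethanol-washed and near 2 µg/µl, since clean, concentrated preparations help cells survive large plasmids.

Next, I will give two 10 ms square pulses, 10 seconds apart, at roughly 75%, 85% and 100% of our usual voltage. An equally seeded, arrested sample will stay unpulsed. Next-day survival is the live pulsed count divided by the live count in that control. I will select on the number of live transfected cells, because a gentle pulse that delivers nothing is no use.

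I should also ask whether to synchronize at all, given how little it adds to knock-in. Supplying nocodazole only in the cuvette can raise apparent knock-in around fourfold. I will take untreated cells, include 7 µl of 2.5 mg/ml stock in the 250 µl, and start from the inherited program. The resulting 70 µg/ml is intentionally high, as substantially lower doses may do nothing. The cells then go into drug-free medium, which I will replace after 15–18 hours.

That benefit is known from a single reporter line and is inconsistent between laboratories. I will check it against the same amount of DMSO, about 3%, before scaling up. Finally, I will score editing around day ten and verify both junctions by PCR and sequencing, since resistant cells need not carry a targeted insert.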